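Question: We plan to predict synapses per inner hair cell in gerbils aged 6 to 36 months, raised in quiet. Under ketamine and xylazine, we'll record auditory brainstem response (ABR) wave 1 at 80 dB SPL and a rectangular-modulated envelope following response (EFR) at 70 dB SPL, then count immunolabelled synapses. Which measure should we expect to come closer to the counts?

Best answer: One of your contestants gets a single try, with a very strong stimulus. Driving a system hard can suppress unwanted differences in sensitivity, but it may also blur the damage you want to measure. A ranking of methods can then reflect their settings.

Here the loud tone is meant to minimize outer hair cell effects. However, it also recruits distant cochlear regions, and fiber loss may show more clearly with weaker sounds. I suspect your EFR will win, and that you could wrongly dismiss the ABR as a result.

In mice with broad synapse loss, wave 1 amplitude predicts counts better at 60 dB SPL than at 80, even when outer hair cell function varies, and roughly equals the best EFR. The mechanism is unsettled and the evidence comes from one strain, so gerbils need their own check. Record at 60, 70 and 80 dB SPL, adding averages if the oldest ears respond weakly. Fit each level separately, and compare errors by cross-validation grouped by animal, choosing the level within the training folds. If loudness is the handicap, the EFR's lead should shrink at 60.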